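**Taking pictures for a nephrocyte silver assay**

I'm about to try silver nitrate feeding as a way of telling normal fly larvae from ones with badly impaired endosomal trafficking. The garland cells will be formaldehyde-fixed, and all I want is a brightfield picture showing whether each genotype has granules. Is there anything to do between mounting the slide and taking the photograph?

**Best answer**

Silver inclusions in fixed larval garland cells can be merely yellowish, and a little UV appears to turn them lastingly brown. An immediate photograph may therefore show only pale granules even in healthy cells.

Find your field in brightfield, shine a 100 W mercury lamp through the DAPI filter for 10 seconds, then photograph in brightfield with fixed settings. Normal cells will have plain brown granules and severely impaired ones almost none. Silver-free controls must lack them for the colour to count as silver. Give every sample that identical exposure, including those controls and any empty-looking cells.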